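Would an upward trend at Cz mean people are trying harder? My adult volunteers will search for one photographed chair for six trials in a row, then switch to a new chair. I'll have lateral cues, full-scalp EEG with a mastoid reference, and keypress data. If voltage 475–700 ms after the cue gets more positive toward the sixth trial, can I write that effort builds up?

**Best answer:** That trend would not establish it. With repeated photograph targets, adults' late voltage is generally negative and climbs while they become faster and more accurate. Their contralateral delay activity (CDA), a marker of working memory storage, drops too, which argues strongly against accumulating load.

Look at polarity at Fz, Cz and Pz and at your scalp maps. Score 200–250, 350–450 and 475–700 ms separately, since the N400 also responds to repetition. Write "voltage became less negative," and base your effort paragraph on response time, accuracy and CDA (PO7/8 and P7/8, 300–1000 ms).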